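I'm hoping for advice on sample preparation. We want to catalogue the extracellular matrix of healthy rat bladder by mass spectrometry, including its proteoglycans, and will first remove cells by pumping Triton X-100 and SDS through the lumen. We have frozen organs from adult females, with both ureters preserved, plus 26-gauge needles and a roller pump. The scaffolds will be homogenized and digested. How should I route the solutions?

Think about the exit first, because you are washing the inside of something that can inflate. When inflow has no easy way out, the wall is held stretched around used solution. This probably both frees structural material and gives unwanted material time to return, so the wash changes the sample in ways you didn't intend.

In a whole rat bladder, the urethra is that difficult way out. Although filling looks like a thorough soak, it removes about half the collagen and most of the glycosaminoglycan, while leaving more DNA behind. The fate of individual proteins isn't known, but I would suspect proteoglycan losses too. Your catalogue could then list as scarce something that went down the drain.

Cut away the apex of each thawed bladder, put a needle in each ureter, and let the solutions run out of the cut at 3 ml/min. Give 6 hours of 1% Triton, 1 hour of deionized water and 2 hours of 1% SDS, followed by 24 hours of water. The organ should stay slack throughout, so if it plumps up, unblock or extend the opening.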